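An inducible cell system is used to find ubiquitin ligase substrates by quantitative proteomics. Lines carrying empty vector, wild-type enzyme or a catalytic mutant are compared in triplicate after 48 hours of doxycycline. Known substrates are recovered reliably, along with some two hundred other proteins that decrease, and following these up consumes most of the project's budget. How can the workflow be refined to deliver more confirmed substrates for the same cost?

My first change would be a much shorter induction. By 48 hours, many of those two hundred proteins will have fallen through altered transcription, growth or stress. Find when the ligase first appears by blotting, then sample about 2, 4 and 8 hours later, using known substrates to choose the best window. Keep all three lines on doxycycline, with wild type and mutant expressed equally.

Next, move some money from follow-up into filtering. Add a wild-type arm with proteasome inhibitor for the last four hours, or MLN4924 for a cullin ligase, and run RNA-seq on matching samples. Prioritize proteins that fall early, only with active enzyme, without an mRNA decrease, and are rescued by inhibitor.

If the list remains long, diGly proteomics can identify ligase-dependent ubiquitination, while pulldown or proximity labeling with the catalytic mutant adds evidence of contact. A SILAC chase is the better choice if induction is unavoidably slow, since it separates degradation from reduced synthesis.

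Retest the best twenty or so by targeted mass spectrometry before buying antibodies, and reserve knockout and in vitro ubiquitination experiments for the top five. Check how many known substrates survive each filter, and rank candidates rather than demanding that they pass every test, or you will lose slowly degraded substrates.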